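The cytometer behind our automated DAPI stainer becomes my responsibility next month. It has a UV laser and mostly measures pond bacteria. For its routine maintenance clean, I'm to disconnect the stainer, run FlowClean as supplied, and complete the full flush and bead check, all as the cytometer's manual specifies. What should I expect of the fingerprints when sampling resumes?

A strong cleaner will be going where samples later travel, and that can cause trouble when enough stays behind and has time to work on them. It is probably why neat or 10% FlowClean can distort fingerprints when used between samples in a stainer, where just two rinses separate it from cells that then sit and incubate. That wash should be 1%, accepting about 1–4% carryover.

My task is the cytometer's own maintenance, however, which the dilute wash doesn't replace. With the stainer disconnected, no cleaner enters the incubation chambers. The cytometer gets its complete prescribed flush, and cells arrive there already stained and pass straight through. I expect the usual fingerprints afterwards, so I'll use the cleaner undiluted, finish the flush and bead check, and reconnect the stainer.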